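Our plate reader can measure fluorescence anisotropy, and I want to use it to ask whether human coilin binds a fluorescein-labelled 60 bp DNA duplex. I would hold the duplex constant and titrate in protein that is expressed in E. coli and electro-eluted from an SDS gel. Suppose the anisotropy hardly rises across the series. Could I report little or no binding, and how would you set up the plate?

Build the plate around coilin with and without its bacterial RNA. The protein retains RNA through SDS and electro-elution, and this reduces its DNA binding. That effect is known from gel shifts, but your wells would contain the same material, so a flat curve could mislead you too.

Prepare one dilution series from mock-incubated stock and another from stock digested before the duplex goes in. A reasonable first digest is 30 minutes at 37°C, using 20 units of RNase T1 and 0.5 units of RNase A per 500 ng of coilin. Include duplex with matching amounts of RNases, since RNase A can itself bind DNA, and treated coilin without duplex for background.

Confirm that the digested protein stays soluble. Run some on stained agarose to see that the RNA has gone, expecting co-purified DNA to remain. If RNA lingers or protein precipitates, try anion exchange, or alternatively on-column 4–8 M urea and refolding, and repeat those checks. These remove most RNA from certain other proteins, though regained binding isn't assured. Report the curve from the soluble, RNA-free preparation.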